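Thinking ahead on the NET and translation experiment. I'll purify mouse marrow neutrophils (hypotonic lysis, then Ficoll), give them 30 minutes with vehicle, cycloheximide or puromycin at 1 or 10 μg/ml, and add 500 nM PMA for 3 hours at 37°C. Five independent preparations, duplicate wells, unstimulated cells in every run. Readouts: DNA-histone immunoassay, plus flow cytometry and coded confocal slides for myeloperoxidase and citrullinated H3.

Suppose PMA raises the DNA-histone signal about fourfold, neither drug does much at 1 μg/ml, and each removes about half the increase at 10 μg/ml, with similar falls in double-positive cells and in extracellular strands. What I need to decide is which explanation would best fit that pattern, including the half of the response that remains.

Both drugs can promote neutrophil apoptosis, so consider whether you would simply be losing responsive cells. They would have to disable about half within 3.5 hours, which is unlikely at these doses. Dying cells also release nucleosomes, which would tend to raise your immunoassay signal. Annexin staining in drug-only wells would check this.

Hypotonic lysis, Ficoll and surface contact can prime neutrophils, but all arms share them. DMSO can scavenge oxidants, but matters little if matched at roughly 0.1%. Puromycin also generates truncated peptides, whereas cycloheximide stalls ribosomes, so their agreement favours their shared action on translation. Fewer strands on slides also argue against mere cell loss during flow preparation.

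The less secure assumption is complete inhibition. Cycloheximide at 1 μg/ml usually suppresses much of translation, suggesting that a little synthesis suffices, and puromycin at 10 μg/ml may leave some running.

The best fit is that ongoing translation supports part of the response. The remaining half most likely uses preformed NADPH oxidase, elastase, myeloperoxidase and PAD4. Before calling it translation-independent, measure labelled amino acid incorporation across doses. If NET formation plateaus at half with synthesis abolished, that reading holds. If both keep falling, the remainder reflects incomplete blockade.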